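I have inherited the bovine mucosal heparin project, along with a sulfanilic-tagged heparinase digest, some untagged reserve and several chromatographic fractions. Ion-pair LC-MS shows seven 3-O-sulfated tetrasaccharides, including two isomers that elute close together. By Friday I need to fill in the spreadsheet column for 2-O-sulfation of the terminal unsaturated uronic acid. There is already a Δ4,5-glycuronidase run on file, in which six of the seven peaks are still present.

It would be quick to write "sulfated" six times, but these tetrasaccharides commonly withstand glycuronidase with the 2-OH free. That run supports one free hydroxyl and leaves six blanks.

I will fill them using Δ4,5 2-O-sulfatase by itself. The reaction needs 100 µL of tagged digest, diluted fourfold in 5 mM sodium phosphate at pH 7.0, with 20 milliunits for 24 hours at room temperature. An enzyme-free aliquot and a known 2-O-sulfated tetrasaccharide go alongside.

I am looking for losses at 265 nm matched by gains in products 79.96 Da lighter, or 39.98 in m/z for doubly charged ions after adduct correction. Retention must change too, or I could be seeing in-source sulfate loss. Products may hide under existing peaks, and fractions with different isomer ratios should help me pair them with their parents. Untouched peaks probably lack the sulfate.

Meanwhile, I will compare spectra of the untagged compounds with both reference types, expecting 2-O-sulfation to shorten the maximum near 232 nm by about 2 nm. An entry becomes firm only when spectrum and sulfatase agree.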